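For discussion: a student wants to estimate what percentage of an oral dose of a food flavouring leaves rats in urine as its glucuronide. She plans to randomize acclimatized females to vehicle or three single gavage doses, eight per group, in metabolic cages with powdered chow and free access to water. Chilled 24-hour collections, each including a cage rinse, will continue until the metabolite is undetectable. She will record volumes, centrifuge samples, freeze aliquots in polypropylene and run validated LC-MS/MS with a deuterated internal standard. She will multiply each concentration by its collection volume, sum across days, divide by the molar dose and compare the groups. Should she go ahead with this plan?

Following the glucuronide from rat to instrument, I first look for places it could be lost. Urine dries on collection funnels, but the cage rinse recovers that residue. Slow excretion could escape a fixed collection window, but she continues until the metabolite is undetectable. Bacterial glucuronidase could cleave the conjugate, although separating faeces, chilling collections and freezing aliquots all limit this. Powdered chow also reduces the food that rats carry into the collection area.

Chemical instability would matter more for an acyl glucuronide, which can rearrange or hydrolyse unless acidified. Nothing here indicates one, however, and stability in urine is part of a properly validated assay, so I wouldn't add acid by default. Ion suppression will vary with urine concentration and rinse dilution, but the deuterated standard should largely correct for it. Some flavourings also occur in chow or arise naturally in the body, and the vehicle group will reveal whether there is any background to account for.

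Then I check the arithmetic. Molar concentration multiplied by the collection volume, which includes the rinse, gives moles excreted regardless of how much each rat drinks. No creatinine correction is needed. Each molecule of glucuronide represents one molecule of flavouring, so dividing the summed moles by the moles given to that rat yields the right fraction, readily expressed as a percentage, without the added sugar inflating it. Incomplete absorption, biliary loss and competing sulfation may lower that fraction, but they are part of the biology she is measuring. Saturation could make it vary with dose, which her three groups allow her to examine.

I think she should go ahead as planned. I'm fairly confident that the risk of substantial bias is low and that she will obtain a sound estimate for female rats at these doses.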